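Measuring relocalization beside an organelle

A protein can relocalize beside an organelle rather than onto it. In fluorescence imaging, recruitment is usually scored by pixel overlap or intensity inside an organelle mask. Reading an unchanged score as no recruitment is unsafe, because neither measurement credits signal just outside the mask. Signal entering a surrounding background region even lowers a background-normalized value.

In cultured human cells, RalA and RalB mainly form puncta beside mitochondria after CCCP, and rings around them after valinomycin or oligomycin plus antimycin A (OA). Overlap detects recruitment after OA. It misses nearby RalA after CCCP or valinomycin, though this rests on practical experience rather than a quantified comparison. Shape alone therefore does not identify the right metric.

For each treatment, inspect the images and draw line profiles through both channels. Keep overlap where the peaks coincide, and measure proximity where they are offset, scoring the vehicle control with the same metric. This works whatever causes the offset.

One workable measure is a sliding-window proximity index. Median-filter, top-hat-filter and threshold each channel, then average the two binary masks. In each window, multiply the mean nonzero pixel value by the smaller of the two channel-to-channel ratios. Average the nonzero window scores for each image, and compare treatment with vehicle using randomly chosen fields from independent experiments. Use 64 × 64 pixels as a starting window size.

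Ral recruitment after OA depends on clathrin-mediated endocytosis. The CCCP puncta may be endocytic carriers, and drug effects on mitochondrial structure may explain puncta versus rings. Alternatively, CCCP may crowd mitochondria and Ral vesicles independently around the nucleus, raising proximity without specific recruitment. Report a rise in the index as relocalization near the organelle, which holds in either case.

The adjacent pattern is established for overexpressed GFP-RalA and GFP-RalB in fixed HeLa cells after 3 hours of 10 μM CCCP, imaged by confocal microscopy. Confocal resolution, roughly 200–250 nm, cannot establish membrane contact. Endogenous Ral, live cells, and other cell types, organelles and trafficked proteins are untested, so treat adjacent signal there as a possibility to look for.

By default, inspect the geometry under every treatment before choosing a metric, and score coincident signal by overlap and adjacent signal by proximity.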